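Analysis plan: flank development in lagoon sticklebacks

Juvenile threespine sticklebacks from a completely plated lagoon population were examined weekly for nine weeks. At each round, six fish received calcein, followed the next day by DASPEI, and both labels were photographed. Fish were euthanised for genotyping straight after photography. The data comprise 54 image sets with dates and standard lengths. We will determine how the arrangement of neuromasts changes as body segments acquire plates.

DASPEI labelling is reported to become unreliable when the same stickleback is stained repeatedly, so that missed neuromasts can resemble delayed appearance or natural loss. That evidence is unquantified and mixed across laboratories. Anyone extending this work to repeat staining should check it against stage-matched, previously unstained siblings over the full schedule.

Here, every fish was euthanised after imaging, so even the ninth week's images come from first exposures. We will analyse all 54 sets as recorded, with no adjustment for staining history.

Each segment will count as plated if any calcified sliver is visible. Its neuromasts will be classed as absent, confined to the midline or present off it, with the midline taken from plate ridges or adjacent neuromasts. Fish will be ordered by plate count, because plating begins at varying lengths.

For each fish, we will tabulate plate presence against neuromast class and calculate the proportions of plated and unplated segments carrying off-midline neuromasts. The sequence will be reported as inferred across individuals, without a claim about cause.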